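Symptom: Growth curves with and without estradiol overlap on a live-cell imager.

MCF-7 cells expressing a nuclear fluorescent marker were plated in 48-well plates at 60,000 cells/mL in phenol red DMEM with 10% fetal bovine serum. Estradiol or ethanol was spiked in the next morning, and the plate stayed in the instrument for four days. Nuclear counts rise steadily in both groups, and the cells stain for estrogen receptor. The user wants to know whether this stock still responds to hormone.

Labeling the stock unresponsive, or already saturated by serum estrogen, could be wrong. This medium holds only about 7 pM estradiol, and phenol red contributes little. More likely, the undisturbed cells have secreted factors that drive growth and blunt the hormone's effect. Those factors stay in the well when you spike again, raise the dose or top up.

Remedy:

1. Replate near 10,000 cells/mL and allow overnight attachment.
2. Make up warm, fresh medium containing 1 nM estradiol or matched ethanol.
3. Draw off essentially all the seeding medium, a few wells at a time, and immediately run the treatment down the wall.
4. Repeat this complete exchange between scans every 24 hours, controls included.
5. Divide treated counts by vehicle counts from the same feeding schedule, while wells are subconfluent.

Controls may grow more slowly, so check the images for bare patches that would indicate aspiration damage. Support for this fix comes from one laboratory, mostly from three-day MTT assays. Check it on your imager by including unchanged wells at two densities.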